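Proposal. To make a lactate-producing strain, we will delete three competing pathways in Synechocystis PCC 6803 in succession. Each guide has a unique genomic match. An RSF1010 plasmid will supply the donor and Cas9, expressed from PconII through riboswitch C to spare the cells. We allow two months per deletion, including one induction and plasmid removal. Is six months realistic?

Review. Off-target cutting is the customary objection, but the unique guides make it a minor one.

The timetable depends more on a minimally expressed enzyme finishing in one pass. Protecting cells by cutting overall expression can leave inadequate activity after induction, especially where the substrate comes in many copies.

With around twenty chromosomes to convert, Cas9 would probably be limiting. PconII designs reportedly edit inefficiently, though little evidence is available. Each mixed clone would hold up the next deletion, so six months is likely to be an underestimate. Riboswitch C may not even deliver the intended protection, as behind Ptrc it is leaky for all its weakness.

Please specify a strong promoter with a tight switch, to secure both useful induction and low background. Use Ptrc with its 5′ UTR and constant region, then riboswitch B. Single edits can then segregate in one round of 10–14 days on 0.25 mM theophylline. Also include PnrsB driving LVA-tagged MazF, since RSF1010 won't reliably disappear when selection stops. Expect only about half the colonies on nickel to be cured, and schedule transformation, induction, genotyping and confirmed curing separately for each deletion, with one spare restreak on inducer.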